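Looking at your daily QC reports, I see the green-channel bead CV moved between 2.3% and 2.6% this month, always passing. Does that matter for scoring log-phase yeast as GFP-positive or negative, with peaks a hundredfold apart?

No, that won't affect your scoring. A bead CV moving between 2.3% and 2.6% is ordinary daily variation on a well-aligned instrument. Yeast GFP peaks typically have CVs of tens of percent, mostly from differences in cell size and expression, so you wouldn't see the change in their width, let alone in a hundredfold separation.

Run as usual, with a green voltage or gain that keeps both peaks on scale. Gate cells on scatter, select singlets by area versus height, and put the threshold in the empty valley on a log or biexponential plot. An untagged strain and a known positive will confirm the placement each session. About 10,000 cells is plenty unless one class is rare, in which case collect at least 100 of those for roughly 10% relative counting error.

Vortex or briefly sonicate before running, since a negative cell stuck to a positive one gets scored as positive.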